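Seeing a negative number, you might decide that no new minerals had formed. Geochemists estimate weathering products by extracting weathered rock and subtracting the yield from fresh rock. But fresh rock can yield more, probably because crushing exposes reactive surfaces that leaching later removes. The general trouble is a supposed zero that generates signal the real sample doesn't share.

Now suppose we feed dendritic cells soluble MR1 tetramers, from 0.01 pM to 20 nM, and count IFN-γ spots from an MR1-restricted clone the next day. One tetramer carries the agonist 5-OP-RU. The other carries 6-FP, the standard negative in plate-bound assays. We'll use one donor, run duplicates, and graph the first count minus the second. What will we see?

Again we're subtracting something whose own reactivity is unexamined, and whatever it contributes will vanish from our estimate. Our fresh rock is the 6-FP well. Should it respond after the agonist has saturated, our graph will rise, level off and sag, tempting us to announce high-dose suppression.

Rocks can't tell us whether that happens. It's a particular fact, unexplained and so far limited to one clone, that MR1/6-FP can be silent on a plate yet stimulatory at high doses with dendritic cells. So expect a possible late upturn in the control. Unlike the geochemist, we have an easy true blank: both cell types without tetramer. Check every 6-FP dose against it, show both curves, and choose an unsaturated agonist dose below any upturn.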